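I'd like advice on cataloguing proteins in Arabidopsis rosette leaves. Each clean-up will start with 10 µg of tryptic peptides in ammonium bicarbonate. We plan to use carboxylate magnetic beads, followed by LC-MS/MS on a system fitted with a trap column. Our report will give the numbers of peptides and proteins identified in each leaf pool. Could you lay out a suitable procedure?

Use ordinary bead clean-up, known as SP2. It does lose identifications when only nanograms of Arabidopsis digest go onto the beads, and in that situation, with a trap column, adding 0.01–0.1% mixed-length polyethylene glycol (PEG) beforehand more than makes up the loss. You are starting with 10 µg and reporting counts. At that input, the extra PEG improves only signal, so it would not lengthen your catalogue.

1. Bring each 10 µg portion to 15 µL. Matching the volumes keeps the binding conditions the same for every leaf pool.
2. Resuspend the carboxylate beads thoroughly at 50 µg/µL, and add 6 µL to each tube.
3. Add 399 µL acetonitrile, mix, and let the peptides bind. The high proportion of organic solvent drives them onto the beads.
4. Stand the tubes on the magnet until the liquid clears. Remove it without disturbing the beads.
5. Wash twice with 500 µL acetonitrile, collecting the beads on the magnet before discarding each wash.
6. Resuspend the beads in 54 µL of 2% acetonitrile, return them to the magnet and save the liquid. Repeat with another 54 µL and combine the eluates, taking care to leave the beads behind.
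7. Prepare the eluates in your normal loading solvent. The working recipe has 0.001% PEG 20,000 in the final vial, which is separate from any addition before clean-up. Keep it the same across samples.
8. Inject an amount suited to your column, and use the same gradient, search settings and false discovery threshold for all pools so that their counts can be compared.

You have no need to prepare a mixed PEG stock or spend instrument time on a dose series for this job. Go ahead with plain SP2 for all the leaf pools.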